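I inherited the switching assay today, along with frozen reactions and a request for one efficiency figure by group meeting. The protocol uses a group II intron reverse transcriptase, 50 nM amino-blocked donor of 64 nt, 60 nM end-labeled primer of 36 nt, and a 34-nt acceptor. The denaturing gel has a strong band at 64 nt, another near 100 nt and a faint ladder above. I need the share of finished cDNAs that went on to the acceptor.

The primer exceeds the donor and is almost the same length as the acceptor. Some must be free, and if it initiates at a donor end, I get 36 + 64 = 100 nt, nearly matching the intended 98. The enzyme could also reach that size by jumping into another donor, blocked or not. I can't credit that band until I know what is in it.

I'll check annealing on a native gel and rerun beside no-acceptor and primer-plus-acceptor reactions. Above all, I'll cut out each longer region and sequence it through a ligated adapter, so that molecules lacking acceptor are recovered too.

Each region's intensity, I, gets two weights. The fraction of reads opening with a properly primed, finished donor copy is c. The fraction of all reads where that copy runs directly into acceptor, allowing a few junction bases, is a. Taking U as the 64-nt signal with its non-templated extensions, I'll report 100 × Σ(I × a) / [U + Σ(I × c)], flagged as an unvalidated estimate. If the reads arrive late, I'll present the longer-product fraction as an upper bound.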